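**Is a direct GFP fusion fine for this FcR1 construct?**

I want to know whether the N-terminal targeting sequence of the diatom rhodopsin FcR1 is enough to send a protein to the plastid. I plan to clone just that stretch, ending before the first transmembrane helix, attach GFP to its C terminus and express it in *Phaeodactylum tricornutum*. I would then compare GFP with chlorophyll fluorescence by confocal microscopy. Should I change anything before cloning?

**Best answer:** Your design is fine. The time to worry about a C-terminal fusion is when you want photocurrent from the FcR1 pump in *Xenopus* oocytes. There, eYFP or even a short epitope joined straight to the protein wipes out the current or leaves little of it. For those recordings you would add an N-terminal targeting leader and place the Kir2.1 trafficking signal ahead of the tag.

Your construct stops before the first helix, so it contains no pump to impair. You are asking only where a short peptide takes GFP. Adding foreign trafficking signals would muddy that question, because you could no longer credit the destination to the diatom sequence alone.

Keep the targeting sequence at the very N terminus and fuse GFP in frame behind it. Image several independent transformants, using untransformed cells to judge chlorophyll bleed-through and cells with GFP alone to show the untargeted pattern. If your fusion consistently tracks the plastid and GFP alone does not, conclude that the sequence is sufficient. Clone it as planned.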